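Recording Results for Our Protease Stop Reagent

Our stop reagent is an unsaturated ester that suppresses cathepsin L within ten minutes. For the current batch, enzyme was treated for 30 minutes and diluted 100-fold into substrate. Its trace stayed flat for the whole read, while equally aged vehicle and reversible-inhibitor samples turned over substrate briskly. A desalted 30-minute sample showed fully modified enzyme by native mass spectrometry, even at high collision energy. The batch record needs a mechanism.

Most people would simply record irreversible inhibition, and here that is correct.

1. Check whether activity returned. When it does, a mild electrophile may just need longer to bond, and you should compare 1-hour and 12-hour preincubations with equally aged controls. Here nothing returned, and the stable adduct shows that the reaction had already finished.
2. Accept the existing run, because an overnight incubation would not change the assignment.
3. Enter "irreversible on the assay timescale after 30 minutes with cathepsin L", since other times and enzymes may behave differently.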